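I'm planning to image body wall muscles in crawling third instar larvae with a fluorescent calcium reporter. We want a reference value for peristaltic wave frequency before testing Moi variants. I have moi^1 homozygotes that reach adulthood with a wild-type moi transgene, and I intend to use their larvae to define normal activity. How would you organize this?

Change the rescue before you image. The moi^1 mutation also roughly halves brain levels of dTgs1, an independently acting protein from the same mRNA. Adding moi alone leaves that deficit, and the larvae make fewer peristaltic contractions, so your reference frequency would be too low.

Cross in the tubulin-driven, full moi-dTgs1 genomic fragment with both coding sequences intact. It restores dTgs1 and improves movement. Record these larvae beside matched heterozygotes, blind to genotype, and use them as your rescued reference. Keep dTgs1 functional in the variant constructs too.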